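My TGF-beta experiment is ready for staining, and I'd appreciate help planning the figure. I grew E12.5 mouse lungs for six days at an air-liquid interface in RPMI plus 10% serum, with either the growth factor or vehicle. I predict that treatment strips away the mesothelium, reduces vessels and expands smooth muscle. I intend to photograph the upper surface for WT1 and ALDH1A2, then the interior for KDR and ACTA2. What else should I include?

A picture of a treated lung without a stained rim would blame TGF-beta for something that also happens in control cultures. By six days, neither WT1 nor ALDH1A2 can be trusted to trace the mesothelium, upper surface included. Their agreement offers no protection because both are affected. KDR could likewise suggest vessel loss where endothelium remains.

Work through the vehicle group before touching the treated blocks. Stain several independent lungs, adding uncultured E14.5 sections to the same run. A crisp border at E14.5 with an erratic one in vehicle lungs implicates the culture conditions.

Build the figure from markers that behave consistently in the vehicle group. Expect these to be EMCN for vessels, ACTA2 or TAGLN for muscle, and POSTN for matrix. Have a blinded colleague confirm that your criteria classify controls as normal.

Unless the vehicle lungs validate the rim, state that mesothelium could not be assessed and give no coverage value. The marker problem is only loosely characterised and its onset is unknown, so a time course from dissection might reveal an earlier window for testing your prediction.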